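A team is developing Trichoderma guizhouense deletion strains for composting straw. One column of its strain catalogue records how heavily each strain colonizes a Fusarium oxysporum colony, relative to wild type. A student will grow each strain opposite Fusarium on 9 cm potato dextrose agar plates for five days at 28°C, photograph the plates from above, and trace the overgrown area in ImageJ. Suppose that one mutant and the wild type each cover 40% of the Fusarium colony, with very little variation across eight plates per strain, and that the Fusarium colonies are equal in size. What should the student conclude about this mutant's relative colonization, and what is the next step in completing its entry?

Tracing a photograph suits a colony spreading over bare agar, where the edge is clear and, for cultures of similar density, more area means more fungus. We want to use it for how heavily one fungus colonizes another, so we need to see whether that link between area and amount survives.

Some worries fall away quickly. The Fusarium colonies are equal in size, so the percentages share a denominator. At 40% neither strain has run out of colony to cover, so a ceiling is not forcing agreement. Eight consistent plates per strain also make it unlikely that noise conceals a large difference in coverage.

Density is harder to dismiss. Trichoderma can grow over, among and beneath the Fusarium hyphae, and an outline drawn from above scores a thin veil the same as a thick, penetrating mat. These are deletion strains, and a deletion could alter branching, aerial growth or attack on the host while leaving the advance of the front unchanged. We have no evidence that this mutant does so, but the tracing would not reveal it, and more photographs would only repeat the same measurement. Colour would not rescue us either, because it largely follows sporulation and pigment.

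We therefore need the amount of Trichoderma within the Fusarium colony. Weighing cannot separate the two fungi, and colony counts would be dominated by spores. Species-specific qPCR also counts spore DNA, but it captures hyphae throughout the depth of the sample and is a much closer measure of fungal load.

The student should record equal surface coverage and leave relative colonization pending. We are confident about the area, but a hidden density difference remains a real, unproven risk. Next, excise the whole Fusarium colony with its underlying agar from each day-five plate, quantify Trichoderma by species-specific qPCR of a single-copy gene retained in both strains, and enter the mutant's copies per colony relative to wild type.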